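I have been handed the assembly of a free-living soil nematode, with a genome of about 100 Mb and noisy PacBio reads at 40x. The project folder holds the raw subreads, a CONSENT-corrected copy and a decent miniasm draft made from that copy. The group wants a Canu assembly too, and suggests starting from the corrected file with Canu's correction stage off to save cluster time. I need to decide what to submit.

I will give Canu the raw subreads. At this genome size, substituting CONSENT for its own correction can cut NGA50 roughly ten- to thirtyfold and, with real reads, lose a third of the assembly. The decent miniasm draft cannot reassure me about Canu, and a small or simulated pilot could hide the damage or reverse the ranking. Correcting first can fragment miniasm assemblies too, so I will also run miniasm on raw reads and polish. The evidence is thin, so I will compare contiguity, total length and base accuracy across all three.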